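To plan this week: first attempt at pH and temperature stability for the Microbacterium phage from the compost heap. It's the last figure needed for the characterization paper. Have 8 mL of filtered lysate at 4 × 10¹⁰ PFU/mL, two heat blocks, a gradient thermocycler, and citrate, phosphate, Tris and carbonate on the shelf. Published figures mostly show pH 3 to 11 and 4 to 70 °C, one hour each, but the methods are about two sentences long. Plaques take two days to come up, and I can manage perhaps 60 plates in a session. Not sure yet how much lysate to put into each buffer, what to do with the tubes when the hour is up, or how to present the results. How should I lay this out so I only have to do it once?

I'll run pH and temperature as separate sessions, with three independent tubes per condition and spot titers to stay under 60 plates. First I'll spot a dilution series of the stock to check that the plaques are countable that way. If they're too large, I'll use spots to choose dilutions for full plates over extra sessions.

For pH, I'll make 50 mM buffers with 100 mM NaCl: citrate at 3, 4, 5 and 6, phosphate at 6 and 7, Tris at 8 and 9, and carbonate at 10 and 11. The overlap at 6 checks whether citrate's chelation is doing damage. I'll make the carbonate fresh, check each pH and filter sterilize, leaving out calcium because it precipitates. Each tube gets 10 µL of lysate in 990 µL, giving 4 × 10⁸ PFU/mL, for one hour at 25 °C alongside a phage buffer control.

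For temperature, I'll make the same dilution in phage buffer and use 100 µL per PCR tube at 4, 25, 37, 45, 50, 55, 60 and 70 °C. The fridge covers 4 °C and the thermocycler the rest, over several runs, with the heated lid on and actual column temperatures recorded. Both experiments together need under 1 mL of lysate.

Starts should be staggered so every tube gets exactly an hour. Heated tubes then go on ice, and pH samples go 1:10 into cold phage buffer containing 100 mM Tris at pH 7.5, after a check on blanks that this neutralizes the extremes. I'll dilute in my usual buffer with calcium and spot 10 µL of 10⁻¹ through 10⁻⁶ the same day. One plate per tube makes about 36 plates for pH and 27 for temperature, including time-zero titers. Plating Wednesday, after a Monday pilot, gives first counts on Friday.

The figure gets two panels of log10 PFU/mL, showing individual points, mean and SD. I'll mark the 10³ PFU/mL detection limit with a dashed line and plot samples without plaques there as open symbols.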